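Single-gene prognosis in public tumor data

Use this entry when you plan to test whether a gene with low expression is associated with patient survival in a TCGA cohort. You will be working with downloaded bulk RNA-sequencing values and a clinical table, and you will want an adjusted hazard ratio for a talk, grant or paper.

1. Obtain both GDC STAR and legacy RSEM values. They can rank patients differently enough to change significance, which one download hides. This is established for LHFPL5 and needs checking for other genes.
2. Name the primary source before viewing outcomes, so that P values cannot steer the choice.
3. Keep primary tumors with both values and complete clinical data, so that patient selection stays constant.
4. Record the Spearman correlation and the fraction changing median group, to show how far rankings agree.
5. Standardize each source in those patients to make units comparable. Xena has already logged them.
6. Fit identical Cox models, so that only the source varies.
7. Report both hazard ratios per standard deviation, 95% intervals and agreement statistics by pipeline. Near-identical values need only one estimate and a sensitivity statement.

Does this guarantee a correct answer? No. It exposes dependence on these two sources, but cannot identify the accurate one or replace another cohort, and it has not been shown to beat alternatives. Use it as our default, and when significance differs, keep the primary estimate and label it source-sensitive.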